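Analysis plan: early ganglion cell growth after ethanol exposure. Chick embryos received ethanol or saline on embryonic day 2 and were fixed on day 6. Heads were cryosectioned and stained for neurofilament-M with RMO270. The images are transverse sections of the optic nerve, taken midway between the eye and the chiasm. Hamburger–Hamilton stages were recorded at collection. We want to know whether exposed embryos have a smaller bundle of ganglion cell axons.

Neurofilament-M will serve as the ganglion cell axon label, as is customary. It misleads when cell bodies are counted inside the early retina, where precursors of all neuronal classes briefly express it and an Islet1-positive, Prox1-negative count is needed. Our images come from the nerve behind the eye. Amacrine, horizontal, bipolar and photoreceptor precursors send no axons there, so they cannot contribute to this signal, and no additional identity stain is required.

We will compare embryos of matching stage, using images acquired with identical settings. An analyst unaware of treatment will reject torn or oblique sections, outline the nerve, subtract background and apply one threshold to all images. The outcome is the neurofilament-positive area within that outline, averaged over three sections to give one value per embryo.

We will report the difference between ethanol and saline with its 95% confidence interval. A lower value will be read as a smaller ganglion cell axon bundle. Because area also depends on axon caliber and packing, we will not convert it into a cell number.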